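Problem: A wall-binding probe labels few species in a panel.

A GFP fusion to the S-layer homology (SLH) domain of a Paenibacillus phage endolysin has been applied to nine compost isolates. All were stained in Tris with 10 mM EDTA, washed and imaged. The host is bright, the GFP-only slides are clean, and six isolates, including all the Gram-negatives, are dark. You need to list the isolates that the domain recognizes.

Possible cause: EDTA may have removed what the probe binds. Besides opening the envelope, it releases lipopolysaccharide and disrupts S-layers, so either Gram type can turn falsely negative. Even a species lacking the usual peptidoglycan-anchored SLH ligand may bind at its intact surface.

Remedy: Mark the six isolates as unresolved. Divide a fresh culture of each of the nine, and stain one half without EDTA and the other with it. Keep the probe concentration, washes and exposure the same, and score only cells that look intact in phase contrast. Build your list from the untreated halves.

An isolate that lights up only without EDTA belongs on the list. One that brightens with EDTA probably had masked or occupied sites. Signal in both halves fits an anchored ligand, and only darkness in both supports "no detectable binding" for that strain. Check surprising positives with a binding-site mutant that you have shown fails on the host.

Limits: The evidence for this failure is narrow and its frequency is unknown. Your paired slides will show whether it affects these isolates.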